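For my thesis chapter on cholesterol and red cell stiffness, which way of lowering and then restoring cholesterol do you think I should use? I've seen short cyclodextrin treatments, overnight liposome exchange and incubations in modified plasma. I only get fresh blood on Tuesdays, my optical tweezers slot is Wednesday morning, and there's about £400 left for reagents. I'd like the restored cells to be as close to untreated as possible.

I'd use short methyl-β-cyclodextrin (MβCD) treatments, restoring with premade MβCD-cholesterol complex. Everything fits into Tuesday, and small packs plus a basic cholesterol oxidase reagent should be within budget.

1. Wash the cells three times, removing the buffy coat.
2. Deplete at 5 to 10% haematocrit with about 3 mM MβCD for 30 minutes at 37°C, aiming to remove 20 to 30%.
3. Wash twice and reload half. Use the first week to try complex at 1, 2.5 and 5 mM MβCD for 30 and 60 minutes, since overshooting is easy.
4. Measure cholesterol per cell in isopropanol extracts, because haemoglobin interferes. Choose the condition closest to baseline that gives discocytes with minimal haemolysis.
5. Wash and store overnight at 4°C in buffered saline with 10 mM glucose and 0.1% albumin. Avoid plasma, which returns cholesterol to depleted cells.
6. On Wednesday, warm each sample for the same time and measure them blind, varying the order between donors.
7. Image live aliquots too, since content can recover while cholesterol-rich rim domains stay missing and deformability stays poor. Borrow the cholesterol probe mCherry-D4, label at 0.55 µM for 25 minutes at 20°C, wash, and compare rim and central domain counts with controls. Unless these match, claim only restored content. Persistent stiffness then wouldn't rule cholesterol out, though the domains' mechanical role is unproven.

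Take a mock-treated sample through every incubation and spin, so you can separate handling effects from incomplete restoration. If haemolysis exceeds a few percent, lower the MβCD concentration.

Liposome exchange is the fallback if cyclodextrin keeps damaging the cells, but two slow exchanges would struggle to meet your slot. Modified plasma is also slow and changes other lipids, so it better suits questions about lipoprotein exchange.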